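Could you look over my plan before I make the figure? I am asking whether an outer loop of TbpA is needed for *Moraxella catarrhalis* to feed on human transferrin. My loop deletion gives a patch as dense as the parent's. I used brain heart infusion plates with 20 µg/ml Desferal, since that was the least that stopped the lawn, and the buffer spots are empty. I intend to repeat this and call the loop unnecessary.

Your dose was chosen by where the lawn disappears, and at that dose cells missing TbpA altogether can still grow normally on transferrin. A dead receptor could therefore give your result.

Run the parent and a complete *tbpA* deletion across 10–50 µg/ml Desferal. Keep only concentrations at which the complete deletion gives no patch and the parent remains vigorous. Then test your loop mutant at both extremes of that window, beside both controls. Growth throughout supports your claim. Failure only at the top suggests that the loop helps without being essential.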